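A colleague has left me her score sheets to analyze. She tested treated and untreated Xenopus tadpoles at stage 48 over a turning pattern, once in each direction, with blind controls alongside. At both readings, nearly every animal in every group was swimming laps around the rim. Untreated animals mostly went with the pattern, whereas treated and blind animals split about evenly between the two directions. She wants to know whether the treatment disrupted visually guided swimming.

Before I call a low score a deficit, I should ask whether there was any direction to record. Recently fed tadpoles often lie motionless, which can make a sighted group look blind. That is the reason for withholding food for about a day ahead of this assay. If it had happened here, I would find many treated animals marked as still.

Her sheets show that almost all of them were swimming laps. The overall score is the scorable share multiplied by the share of those that follow, and the first factor is close to one in every group. The difference must lie in which way the swimmers went. Whenever they last ate, inactivity did not produce this result, and I have no reason to request a repeat with different feeding.

I will do the ordinary analysis, dividing followers by animals tested, averaging the two rotations for each dish, and comparing groups. If the difference holds across dishes, I will report that treatment impaired pattern following, with performance resembling that of the blind controls.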